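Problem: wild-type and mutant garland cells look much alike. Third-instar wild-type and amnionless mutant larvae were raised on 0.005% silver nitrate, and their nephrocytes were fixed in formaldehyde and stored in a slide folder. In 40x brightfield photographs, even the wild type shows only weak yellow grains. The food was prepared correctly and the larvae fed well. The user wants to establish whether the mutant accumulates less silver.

Likely cause: the inclusions have not been developed by light. They can stay yellowish until ultraviolet turns them permanently brown, so carefully shielded slides may understate uptake.

Remedy: warm up the mercury lamp and bring a cluster into focus in brightfield. Switch to the DAPI cube, expose for a timed 10 seconds, close the shutter and take a brightfield focus stack. Use camera settings chosen on a developed wild type. Do this for all clusters of both genotypes, however blank they look, with the same objective, attenuation and field diaphragm. Unequal doses can imitate a phenotype, so do not overlap fields or search by DAPI fluorescence. Record any fluorescent labels first, at equal exposures, as they may bleach.

Checks: ten seconds has worked with a 100 W lamp but has not been optimised. Follow a spare wild type through 5, 10, 20 and 40 cumulative seconds, and use the time at which darkening levels off. Identically exposed cells from silver-free larvae should lack brown grains. Report differences qualitatively, since shade is not known to track silver content proportionally.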